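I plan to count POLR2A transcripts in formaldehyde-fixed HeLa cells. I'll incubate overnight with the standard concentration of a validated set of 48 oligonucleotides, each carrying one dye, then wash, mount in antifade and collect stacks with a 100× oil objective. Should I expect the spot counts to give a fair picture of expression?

Bleaching is the common worry with stacks, and your antifade should hold it in check. A night in excess detection reagent, followed by spot counting, does recall a difficulty with HCR in paraffin sections. There, 60 nM hairpins can inflate counts, probably by sticking or polymerizing uninitiated, which is why 6 nM is worth trying.

For one stray molecule to grow into a bright spot, however, there must be an amplifier, and your probes are directly labelled. A stranded oligonucleotide carries one dye, whereas a transcript gathers dozens. Expect discrete spots that track expression. You have no hairpins to dilute, so hybridize overnight at the standard concentration and count as usual.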